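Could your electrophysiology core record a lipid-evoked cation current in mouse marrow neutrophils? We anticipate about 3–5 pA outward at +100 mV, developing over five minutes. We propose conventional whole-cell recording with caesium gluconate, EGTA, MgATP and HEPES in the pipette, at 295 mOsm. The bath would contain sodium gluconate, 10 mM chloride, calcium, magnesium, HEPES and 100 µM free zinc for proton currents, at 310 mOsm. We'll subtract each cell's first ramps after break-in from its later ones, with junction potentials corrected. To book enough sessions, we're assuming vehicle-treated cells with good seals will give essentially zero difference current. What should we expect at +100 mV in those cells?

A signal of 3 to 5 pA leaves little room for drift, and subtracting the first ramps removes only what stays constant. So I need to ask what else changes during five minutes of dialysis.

Outward current at +100 mV can be anions entering as well as cations leaving. The design guards against this by assuming that a hypertonic bath keeps the swelling-activated anion channel shut, and that gluconate cannot pass through it. Only 30 to 50 pS would match the signal, so there is little margin if those assumptions fail.

The recipe cannot tell me whether they hold. In neutrophils, both have been found experimentally to fail. Whole-cell dialysis opens this channel over minutes even in a slightly hypertonic bath, and gluconate permeates about a sixth as well as chloride. Your 10 mM chloride will contribute too.

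So vehicle cells should develop an outward anion difference current that mimics the lipid response. Its direction and timing are established, but its size in your solutions is a guess. It reaches tens of picoamperes in chloride, on limited data, and the evidence that gluconate recordings still need a blocker is only qualitative. It could well rival or exceed your 3 to 5 pA.

I would keep the gluconate and include 100 µM NPPB in the bath throughout. Because NPPB can affect cation channels, first test it on the lipid response in amphotericin perforated patch, where the anion current stays essentially absent. Then book sessions from the drift remaining in a few whole-cell vehicle recordings with NPPB.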